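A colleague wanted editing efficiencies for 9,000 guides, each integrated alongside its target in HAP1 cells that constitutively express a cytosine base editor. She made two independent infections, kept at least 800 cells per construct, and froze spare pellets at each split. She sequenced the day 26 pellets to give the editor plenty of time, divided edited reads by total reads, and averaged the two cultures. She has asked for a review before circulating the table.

The table should wait until earlier pellets have been sequenced. From about three weeks after infection, measured editing can decline and replicates can separate. An edited cell stays edited, but its descendants may be outnumbered by cells with little editor activity. Editor toxicity is a plausible, unproven reason. Her good coverage limits random drift and does nothing to stop selection, so day 26 alone cannot be assumed to represent the maximum.

I recommend the following work.

1. From both infections, sequence the pellets closest to days 10, 14 and 17. Add those nearest days 3, 6 and 21, which together with day 26 will show the rise and any fall.
2. Retain guides with at least 100 reads in every sample under comparison.
3. Plot mean C-to-T editing at protospacer positions 4–8 against day. Correlate the replicates at each position, and correlate the days with each other.
4. Select consecutive days on which editing is near its peak and both replicates and adjacent days agree. This is the decisive step. Leave out later days once editing or agreement drops, because they would lower the estimates and add noise.
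5. For each guide and position, divide summed edited reads by summed total reads over those days, keeping the infections separate. She still has two replicates, however many pellets she uses.
6. Before merging them, recheck their correlation and examine mean squared differences, which can expose disagreement at highly edited positions.
7. Sequence guides and targets together from an early pellet, since lentiviral recombination uncouples them and depresses apparent editing. Report each guide's efficiency as edited reads / (total reads × correctly paired fraction).

If practical, she can cross-check by transiently transfecting editor into library-carrying cells and harvesting about three days later.

Support for days 10–17 comes from one cell line, so her own curve should decide. Earlier pellets may qualify, and day 26 can stay if editing and agreement have held.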